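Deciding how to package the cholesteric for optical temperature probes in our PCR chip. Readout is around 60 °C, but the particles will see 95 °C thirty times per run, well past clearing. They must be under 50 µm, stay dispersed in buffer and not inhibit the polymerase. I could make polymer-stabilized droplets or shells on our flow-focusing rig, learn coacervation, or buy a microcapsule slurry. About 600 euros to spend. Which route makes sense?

I'd buy the slurry, since small capsules with a specified colour range are standard products. Request a quote and sample below 50 µm, binder-free, with colour spanning roughly 57 to 65 °C, and ask about survival in water at 95 °C.

Test before ordering more:

1. Wash three times in PCR buffer to remove preservatives, then pass through a 40 µm strainer.
2. Compare colour calibration and clumping before and after thirty cycles. Calibrate on cooling from 95 °C, because clearing can cause hysteresis.
3. Run PCR with and without particles, adding about 0.5 mg/mL BSA to limit polymerase adsorption.

If the capsules fail, make polymer-stabilized droplets on your rig, keeping the network sparse so the pitch still responds to temperature. Shells this small are difficult, and in the usual 80 to 89% hydrolyzed PVA they can burst on cooling back through clearing. Grades of 98% or more help, but may not last thirty cycles. Learning coacervation would largely recreate what you can buy.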